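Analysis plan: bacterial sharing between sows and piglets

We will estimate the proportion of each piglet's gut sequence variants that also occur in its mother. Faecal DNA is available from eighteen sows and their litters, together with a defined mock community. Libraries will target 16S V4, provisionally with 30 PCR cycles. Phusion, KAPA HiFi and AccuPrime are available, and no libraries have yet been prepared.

The polymerase will be selected on measured chimera formation before sharing is estimated. Chimeras that escape filtering can appear as variants private to one animal, or arise in both and mimic sharing. Fidelity ratings cannot guide this choice, because they describe base errors, which denoising mostly removes.

Each enzyme will amplify the mock and representative sow and piglet extracts at 20, 25 and 30 cycles. All two-parent chimeras will be generated from the mock references. Mock reads at least three bases nearer to a chimera than to any reference will be flagged and expressed as a percentage of total mock reads. Unflagged reads will provide error rates before and after denoising. We will also report the fraction of flagged reads caught by our routine caller.

Selection will weigh chimeras, denoised errors and usable yield. We expect AccuPrime and KAPA HiFi to form fewer chimeras, but supporting evidence is limited and faecal samples may behave differently. After recording a quality baseline, we will prepare all libraries at the lowest sufficient cycle number and calculate sharing at equal depth.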